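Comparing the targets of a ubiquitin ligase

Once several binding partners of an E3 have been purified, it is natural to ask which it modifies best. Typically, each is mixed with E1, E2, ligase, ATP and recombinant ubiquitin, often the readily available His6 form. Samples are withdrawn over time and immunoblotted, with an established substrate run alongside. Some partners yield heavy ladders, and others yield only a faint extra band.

Labeling the faint partners as poor substrates may discard excellent ones. Ubiquitin bearing His6 can be transferred inefficiently to one protein yet normally to another by the very same ligase. The established substrate shows only that the system works for that protein.

Make the comparison with untagged ubiquitin, using antibodies against the substrates. Quantify the unmodified band, U, below saturation, and plot 1 − U(t)/U(0). Order the partners by initial slope after subtracting the no-ligase control. Ladder darkness is unsuitable because it depends on the antibody.

Where tagged results already exist, assay a faint partner and a strong one with both ubiquitins, at matched concentrations and with the same E2. Rescue of the faint partner alone calls for a new ranking. Equal improvement suggests a generally defective tag or stock. Without improvement, investigate the E2, folding, binding and priming.

The supporting evidence is limited, and the mechanism is unknown. Neither a protein's charge nor a switch to Flag guarantees safety, so validate any necessary tag against untagged ubiquitin for every partner.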